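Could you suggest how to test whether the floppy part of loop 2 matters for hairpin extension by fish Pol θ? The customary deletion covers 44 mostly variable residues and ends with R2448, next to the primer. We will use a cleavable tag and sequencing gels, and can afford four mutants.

Whatever you remove may be doing a second job, and its loss would be counted against the first. Modellers meet this when shuffling a neural network's learned connections: inhibition can become mismatched too, probably destabilising activity and exaggerating the value of the wiring. For you, cutting out all 44 residues would also break a primer contact, making the floppy part look indispensable.

In fact, the published deletion fails on a short hairpin because it loses that hinge arginine, and restoring it alone rescues activity. Make a deletion within the disordered interior, the full deletion, the full deletion with R2448 restored, and R2448A. Titrate them against wild type over a thousandfold range. Active interior and add-back constructs, beside an impaired R2448A, would assign the defect to the hinge.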